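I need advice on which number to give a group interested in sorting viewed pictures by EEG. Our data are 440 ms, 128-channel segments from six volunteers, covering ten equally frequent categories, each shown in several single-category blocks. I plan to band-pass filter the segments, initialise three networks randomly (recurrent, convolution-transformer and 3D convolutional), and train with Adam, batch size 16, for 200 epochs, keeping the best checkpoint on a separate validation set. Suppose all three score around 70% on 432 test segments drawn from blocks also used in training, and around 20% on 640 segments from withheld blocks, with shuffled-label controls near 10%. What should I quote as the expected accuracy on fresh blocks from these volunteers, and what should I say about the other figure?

Let's draw each block as a box holding one category. Segments inside a box share electrode contact, alertness and background activity, and band-pass filtering doesn't erase all of that. If we train and test within the same boxes, a network can get the category right simply by recognising the block. Shuffling labels across segments destroys this shortcut too, so the 10% control doesn't exclude it.

Could lucky starting weights explain the gap instead? Retraining would typically move accuracy by roughly a few points. We need fifty, in the same direction for three different architectures, so we can dismiss that.

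How firm is the 20%? With 640 independent segments, we would have a 95% interval of about 17–23%. Segments within a block are correlated, so the real interval is wider, and we should calculate it by resampling whole blocks. That affects our precision, but won't bring us near 70%.

So we quote about 20%, against 10% chance, for fresh blocks from these six volunteers. That suggests modest category information, with about four pictures in five sorted wrongly. We describe the 70% as within-block accuracy, most likely inflated by block recognition, and tell the group not to expect it on new recordings.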